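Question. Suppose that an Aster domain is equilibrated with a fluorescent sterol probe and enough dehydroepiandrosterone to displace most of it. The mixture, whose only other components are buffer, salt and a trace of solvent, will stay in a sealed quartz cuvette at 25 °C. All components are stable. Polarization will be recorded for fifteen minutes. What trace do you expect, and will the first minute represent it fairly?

Model answer. An early reading from a protein pretreated with a hydrophobic competitor can be unrepresentative if the competitor subsequently drains into another phase. In liposome assays, steroid-loaded Aster idles for a period that rises with dose and then moves sterol quickly, probably because membranes receive the steroid. Initial rates there make incomplete inhibition look nearly total, and letting steroid meet the liposomes first largely removes the delay.

Such recovery needs somewhere new for the steroid to go. This cuvette contains no membranes, and nothing is added to disturb the equilibrium.

Expect a steady, low polarization, close to that of free probe. The first minute is as representative as the last, so calculate displacement from it in the ordinary way.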